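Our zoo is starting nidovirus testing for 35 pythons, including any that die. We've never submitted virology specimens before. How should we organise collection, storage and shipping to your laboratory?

Collect one oral and choanal swab per python for RT-PCR, and ship them chilled overnight, early in the week. Before starting, confirm the tubes, submission form and any permits with the receiving laboratory, and consider sending five samples as a trial.

Use flocked or polyester swabs with plastic shafts, rolling firmly over the choana and around the glottis. Put each in 1 to 2 ml of viral transport medium, avoiding bacterial gel or charcoal media. Sample healthy snakes first, change gloves between animals, and label tubes with animal ID and date. Retest negatives after two to three months, since one swab can miss infection.

Refrigerate dead snakes and necropsy within 24 hours if possible. Take pea-sized pieces of lung, trachea, oesophagus, liver and kidney into separate sterile tubes, with matching pieces in ten volumes of 10% buffered formalin. Avoid freezing carcasses, which spoils histology.

Keep fresh specimens at 4°C if they will arrive within 72 hours. Otherwise freeze at minus 80°C and send on dry ice in a vented box. Without that freezer, use an RNA stabiliser, although this can preclude virus isolation.

Ship as UN3373 Category B, with leakproof tubes, absorbent, a sealed secondary container and a rigid outer box. Pack formalin separately, and include a list of species, enclosures and clinical signs.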